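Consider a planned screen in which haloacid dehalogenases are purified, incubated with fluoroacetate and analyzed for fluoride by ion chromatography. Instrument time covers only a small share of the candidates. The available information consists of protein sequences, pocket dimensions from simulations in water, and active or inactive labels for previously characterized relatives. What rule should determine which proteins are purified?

The usual rule favors compact pockets, but substrate-free pocket size does not separate defluorinators from nondefluorinators, and neither does clade.

Each fluoride peak comes from a whole protein. In at least one homolog pair, residues outside the active site help decide whether that peak appears. The predictor should therefore take complete sequences.

Near-identical proteins make prediction deceptively easy, so withhold whole clusters, keeping mutants with parents. On those clusters, calculate gain = classifier hit rate − nearest-homolog hit rate, using equally long shortlists. If the gain is positive and a small pilot shows enrichment, purify the classifier's choices first.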